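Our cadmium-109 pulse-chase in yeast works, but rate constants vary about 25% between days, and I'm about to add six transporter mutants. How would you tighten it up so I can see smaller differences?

The biggest gain will come from running wild type alongside the mutants every day and comparing within days, so shared variation cancels. If seven strains are too many, run three mutants plus wild type per session, with staggered starts in random order. Aim for four to six independent cultures each, and analyze log rate constants with day as a block.

First, run three wild-type cultures on one day. If they agree well, look at culture state and temperature. Harvest at the same OD600, around 0.5, after at least three doublings in one batch of defined medium. Use a 30 °C water bath with fresh glucose, and fix the loading time and total cadmium concentration, since exposure changes transporter expression and vacuolar sequestration.

If they scatter just as much, look at sampling and fitting. Keep the chelator washes identical, record actual sampling times, subtract cell-free blanks and collect 10,000 counts per sample. Take eight or so points, half within the first half-time and the last beyond four half-times, because a poorly defined plateau destabilizes the rate constant. If you can't reach the plateau, compare initial slopes.

With within-day scatter of 10%, six replicates should resolve differences of about 20%. Check starting loads too, since altered uptake can masquerade as altered export. If you chase with cold cadmium, stay well below the dose that halves growth of your most sensitive mutant, since overload might itself slow label loss. That's uncertain in yeast, so check any slow, sensitive mutant with a weaker chase.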